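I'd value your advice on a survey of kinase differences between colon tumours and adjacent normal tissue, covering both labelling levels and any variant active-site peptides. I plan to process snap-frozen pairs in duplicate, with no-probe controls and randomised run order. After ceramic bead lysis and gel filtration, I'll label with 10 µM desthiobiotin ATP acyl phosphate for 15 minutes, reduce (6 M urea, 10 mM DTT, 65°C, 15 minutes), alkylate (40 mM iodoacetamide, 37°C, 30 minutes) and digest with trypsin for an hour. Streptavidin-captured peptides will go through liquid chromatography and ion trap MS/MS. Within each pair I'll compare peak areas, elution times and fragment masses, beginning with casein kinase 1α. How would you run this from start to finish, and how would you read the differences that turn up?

The probe acylates lysines near bound ATP, so peak area reflects kinase abundance and binding competence together. Bead heating can inactivate kinases, and gel filtration removes necessary metal ions along with competing nucleotides. Cold lysis and restored magnesium or manganese keep these losses small.

A fragment one unit lighter could suggest an aspartate-to-asparagine variant, so each reagent deserves checking for mimicry. Hot urea carbamylates amines (+43), iodoacetamide can overalkylate (+57), air oxidises methionine (+16), and warmth deamidates asparagine (+1, the opposite direction). Trypsin, streptavidin and plastic mainly affect cleavage or recovery. Amidation would require the probe to activate a carboxyl group that then captured trace ammonia in preference to water, which should be negligible and affect both tissues. Ion trap isotope misassignment can shift an apparent mass, but cannot create a separate chromatographic peak with a consistently shifted fragment series.

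The plan can therefore proceed with matched protein concentrations, metal added before labelling, fresh urea, and desalting before trypsin. Captured peptides should be washed, eluted in acidified aqueous acetonitrile, and searched for desthiobiotinyl lysine (+196), missed cleavage at that residue, the side products above and substitutions.

Probe-dependent area differences, normalised across kinases, indicate altered amounts of labellable kinase, including changes in tissue composition. For casein kinase 1α, a reproducible tumour-only peak with shifted elution and fragments localising a substitution is most likely a real variant, even at minus one unit. A synthetic peptide and sequencing of the paired DNA would confirm it. Its area does not give allele fraction, since the substitution may alter labelling.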